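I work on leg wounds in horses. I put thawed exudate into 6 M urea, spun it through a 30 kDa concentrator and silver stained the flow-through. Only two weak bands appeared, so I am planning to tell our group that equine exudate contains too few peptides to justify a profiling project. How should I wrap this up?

That report could blame the horses for a loss caused by the buffer. Urea alone recovers wound peptides poorly, for both gels and mass spectrometry. Re-extract one exudate three ways: in 6 M urea alone, with 0.05% RapiGest added, and with 0.1% trifluoroacetic acid added. Incubate for 30 minutes at room temperature, filter, and compare adjacent lanes. A richer additive lane means extraction was limiting, and unique peptide counts should then decide your buffer. The benefit is uncertain in horses, so let this check precede any conclusion.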